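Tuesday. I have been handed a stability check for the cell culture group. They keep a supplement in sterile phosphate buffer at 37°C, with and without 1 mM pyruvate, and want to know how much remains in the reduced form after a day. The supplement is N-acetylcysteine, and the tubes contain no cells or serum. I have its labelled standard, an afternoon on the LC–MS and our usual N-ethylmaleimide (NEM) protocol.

Pyruvate makes me pause. With cysteine itself, it forms a reversible thiazolidine that NEM empties, making bound material look free. But that ring requires an unblocked amino group. Mine is acetylated, and there are no enzymes here to remove the acetyl group, so that hidden pool will not build up.

I will proceed normally, capping aliquots immediately with excess NEM at pH 7 and adding equal amounts of capped labelled standard. For each tube, I will divide the final ratio of analyte to standard by its starting ratio to get the fraction remaining.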